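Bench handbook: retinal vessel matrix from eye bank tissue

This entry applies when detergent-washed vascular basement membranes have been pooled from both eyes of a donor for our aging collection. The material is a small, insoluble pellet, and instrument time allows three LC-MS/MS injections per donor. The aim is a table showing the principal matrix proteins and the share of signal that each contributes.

1. Suspend the membranes in 150 µL PBS, add 50 µL collagenase at 1,000 U/mL, and incubate for 24 hours at 37°C. Reduce, alkylate and trypsinize overnight. Neither enzyme dissolves the material alone.
2. Verify dissolution by centrifugation and microscopy, because residue goes unmeasured.
3. Desalt everything and inject 2 µg in triplicate. Never discard the collagenase supernatant, which holds the released NC1 domains of collagen IV.
4. Search with trypsin specificity and calculate 100 × protein peak area / total matrix peak area for chains and families. Omit cellular proteins, since their contribution fluctuates.
5. Above all, confirm that collagen IV ranks among the leaders, at very roughly a sixth of the signal. Assuming that collagenase makes it scarce would let poor preparations pass. The search misses helical fragments, but NC1 peptides probably sustain the area. Inspect those peptides and revisit step 2 if it is weak.
6. Check that α1:α2 approaches 2:1, reflecting the usual trimer. Derive tolerances from our own replicates, because these benchmarks have a narrow evidence base and do not measure absolute content.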